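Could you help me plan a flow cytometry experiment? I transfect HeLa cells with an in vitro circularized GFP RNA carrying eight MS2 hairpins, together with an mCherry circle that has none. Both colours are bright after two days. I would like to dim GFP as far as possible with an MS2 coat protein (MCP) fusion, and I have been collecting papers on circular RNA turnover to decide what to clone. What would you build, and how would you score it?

Build CNOT7 and DCP1A fusions first. A search restricted to circle turnover would pass over them because their usual jobs involve tails and caps. Yet either can lower protein output from a synthetic circle about tenfold when tethered. YTHDF2, the obvious choice, tends to give less than twofold on plasmid-derived circles, although the different formats make that comparison approximate.

1. Clone both fusions and a neutral Flag-MCP control. Keep TOB2, CNOT2, CNOT4 and ZC3HAV1 as reserves, since their support comes from plasmid reporters. Do not swap DCP2 for DCP1A. Being the catalytic subunit does not make it a tethered repressor.

2. Make the effectors as capped, tailed mRNAs. Keep your synthetic targets, because plasmid reporters let effectors act on splicing or the linear precursor.

3. Treat both circles with RNase R and check them by electrophoresis, since digestion only enriches circles.

4. Seed 20,000 cells per well in a 96-well plate. The next day, deliver 75 ng of effector, 12.5 ng of GFP circle and 12.5 ng of mCherry circle.

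5. At 48 hours, gate on live, single, mCherry-positive cells. Do not gate on GFP, which would exclude the best-repressed cells. Subtract autofluorescence, then divide the median GFP/mCherry ratio with effector by that with Flag-MCP.

6. Confirm that raw mCherry stays steady and that a hairpin-free GFP circle escapes repression.

7. Run a time course and find the lowest effective dose. Aim for about 0.1, but that expectation rests on one luciferase system, and long-lived GFP made before repression begins may raise your value.

8. Use junction-spanning RT-qPCR before claiming decay. Lower protein with unchanged RNA suggests translational repression, though RNA trapped in endosomes can hide degradation. Inactive CNOT7 (D40A) can test dependence on catalysis, but it still represses and must never be your negative control.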